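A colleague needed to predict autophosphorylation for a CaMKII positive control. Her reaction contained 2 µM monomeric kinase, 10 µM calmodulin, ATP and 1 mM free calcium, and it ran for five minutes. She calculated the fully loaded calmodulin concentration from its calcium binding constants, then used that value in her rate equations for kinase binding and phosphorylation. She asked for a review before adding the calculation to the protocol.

Her approach is appropriate. An equilibrium estimate of fully loaded calmodulin can exaggerate autophosphorylation roughly a hundredfold when calcium is limiting and the reaction lasts seconds or less, probably because the two lobes are then rarely full together. Here, 1 mM free calcium saturates both lobes, and the calmodulin can hold only 40 µM in total. Loading also finishes in a tiny fraction of the five minutes. Nearly all calmodulin carries four ions, so omitting partly loaded forms costs little. She should keep the calculation and add it to the protocol.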